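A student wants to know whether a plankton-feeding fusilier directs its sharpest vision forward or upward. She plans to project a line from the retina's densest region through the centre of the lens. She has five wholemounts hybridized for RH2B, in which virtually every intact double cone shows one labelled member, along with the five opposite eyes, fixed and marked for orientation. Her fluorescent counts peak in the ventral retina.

**Can she conclude that the fish sees best looking upward?**

Not yet. Ventral retina does view the space above, but hybridization appears to remove photoreceptors unevenly. If the true peak lost cells, a better-preserved region could take its place and give her the wrong direction. Correcting for shrinkage would not replace those cells.

**Which map should she project from?**

She should use one made from the unhybridized eyes. Her probe has already tied RH2B to double cones, which she can recognize by shape. With photoreceptors facing up, she counts pairs by optical fractionator at around 200 systematic random sites, seeking a coefficient of error below 0.1 and sampling peaks more closely. Pairs divided by frame area gives RH2B cell density. After Gaussian smoothing at the grid spacing, she projects from the maximum. A temporal peak points forward, and a ventral one points upward.

**How can she tell whether her first maps were distorted?**

The evidence for cell loss is slim, so she should divide labelled by morphological density in corresponding regions. Ratios under one suggest missing or unlabelled cells, which brightfield inspection helps distinguish, although shrinkage can hide either.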